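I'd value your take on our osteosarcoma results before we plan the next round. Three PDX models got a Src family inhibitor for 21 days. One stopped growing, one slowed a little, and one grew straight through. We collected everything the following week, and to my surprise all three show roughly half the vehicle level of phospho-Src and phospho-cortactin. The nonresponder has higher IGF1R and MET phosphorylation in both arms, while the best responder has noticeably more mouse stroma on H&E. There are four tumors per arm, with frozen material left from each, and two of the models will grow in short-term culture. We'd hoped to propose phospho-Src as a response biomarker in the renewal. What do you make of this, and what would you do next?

The halving is probably a real footprint of treatment. After weeks of dasatinib, xenografts can keep Src family kinases and their substrates less phosphorylated for one to three weeks, even while growing and despite rapid plasma clearance. Your inhibitor may do the same. But I wouldn't propose phospho-Src as a response biomarker. It falls equally whatever the response, and suppressing Src doesn't show that growth depends on it.

Why suppression persists is unsettled. It could reflect retained drug or a lasting change in tumor state or composition. Rule out differences in size, necrosis or handling between arms too.

I'd work in this order, using the frozen tumors before dosing new mice:

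- Check last-dose and harvest dates, and whether vehicles were collected alongside treated tumors. Measure drug in frozen tissue to test for retention.
- Reblot individual tumors against total Src and cortactin, with adjacent histology. Add substrates such as phospho-CDCP1 and phospho-PKC delta, plus your compound's other targets. A coordinated fall against each model's own vehicles supports a drug effect. The activation loop antibody sees several family members and mouse protein, so use IHC to see whether the responder's signal is tumor or stroma.
- Run a dose response and washout in the two culturable models, though brief exposure may not reproduce the persistence. If one is the nonresponder, add IGF1R and MET inhibitors, such as linsitinib and capmatinib, alone and with the Src inhibitor. Otherwise, use fresh tumor slices or a small combination study in mice.
- If you still need the depth of inhibition on treatment, dose all three models for three days, then snap freeze size-matched tumors about 2 and 24 hours after the last dose, with three or four per group and matched vehicles. Weak inhibition in the nonresponder suggests an exposure problem, while deep inhibition suggests Src independence.

For the renewal, I'd present baseline IGF1R and MET activation as a candidate resistance marker, since it's present in the vehicles. Compare baseline Src activity across vehicles too, as that is the relevant test of prediction. Phosphotyrosine profiling with kinase enrichment may track sensitivity better than phospho-Src alone. With only three models, both remain hypotheses for a larger panel, as does the stromal association.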